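A pulse lasting three milliseconds is enough to pace stem-cell-derived heart cells. I read today that such pacing can hide an inherited difference in beat duration, probably because the pulse arrives before the lines drift to different starting voltages. Identical handling does not guarantee an undistorted comparison.

I also read about SiR-actin, a live stain that can give HeLa cells blebs, probably by stabilising their filaments. Verapamil, added to improve staining, can make matters worse, even though division timing may stay normal. Both papers' methods change the cells they are supposed to observe, in ways that depend on what else is going on.

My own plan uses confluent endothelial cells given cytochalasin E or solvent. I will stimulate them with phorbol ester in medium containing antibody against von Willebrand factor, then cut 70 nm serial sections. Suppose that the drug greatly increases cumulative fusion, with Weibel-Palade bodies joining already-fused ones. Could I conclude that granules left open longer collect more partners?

My antibody, like the pacing, acts on both groups throughout the event I am measuring. Like the stain with verapamil, it also has a second reagent to interact with. The analogies cannot give me the direction, but in this system it is known to be upward, so I would be blaming persistence for an effect of obstructed release.

Staying open is insufficient. With cytochalasin alone, fused granules can last beyond 300 seconds while neighbouring sites remain separate. Cumulative events climb from about a tenth to about half when antibody is also present, probably because trapped cargo stalls clathrin-mediated retrieval and leaves fusion machinery in place. A quiet solvent control would tell me nothing about that.

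I will run drug and solvent with and without live antibody, then gold-label external cargo after fixation, without permeabilising. I will credit the drug alone only with whatever increase survives in the antibody-free pair.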